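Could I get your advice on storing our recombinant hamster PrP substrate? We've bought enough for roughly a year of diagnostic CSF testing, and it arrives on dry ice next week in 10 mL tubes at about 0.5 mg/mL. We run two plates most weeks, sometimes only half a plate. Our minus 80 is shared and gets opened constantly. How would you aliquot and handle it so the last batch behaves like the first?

I'd store it at minus 80 in single use, half plate aliquots. At 0.1 mg/mL in 100 µL reactions, half a plate needs 0.96 mL, so 1.2 mL allows for filtration and pipetting losses. Ask now whether the supplier can fill that size from one lot, which would save a thaw. Otherwise:

1. Move the tubes straight into an insulated box at the back of a low shelf, with some in a second freezer as insurance.
2. Thaw one tube as needed, about every two weeks, and mix by gentle inversion. Never vortex, as that encourages aggregation.
3. Divide it into eight low binding screw cap tubes, working away from any CSF or seed, and snap freeze. Every run then uses protein thawed exactly twice.
4. Keep these in a separate working box so the main stock stays undisturbed.
5. On the day, thaw what you need, pass it through a 100 kDa spin filter, check the A280 and discard leftovers.

Test a refrozen aliquot against once thawed material at the start. If refreezing slows positives or raises blanks, ask the supplier about smaller fills or how long a thawed tube keeps at 4°C.

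Finally, freeze a year's worth of single use weak positive control and chart its lag time on every plate, since that reveals drift before it affects patient results.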